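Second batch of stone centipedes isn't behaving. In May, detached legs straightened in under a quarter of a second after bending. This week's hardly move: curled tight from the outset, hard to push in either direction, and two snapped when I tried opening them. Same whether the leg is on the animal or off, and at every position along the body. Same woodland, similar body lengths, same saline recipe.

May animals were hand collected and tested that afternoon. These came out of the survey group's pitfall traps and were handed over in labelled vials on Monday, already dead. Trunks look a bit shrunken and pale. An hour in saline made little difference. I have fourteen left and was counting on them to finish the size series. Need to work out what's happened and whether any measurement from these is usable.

These have almost certainly been in preservative. Pitfall traps commonly contain glycol, sometimes formalin, and catches usually go into ethanol. Dehydration or fixation would explain the pale, shrunken trunks and brittle legs. Drying out in the trap is the runner-up, while rigor alone wouldn't explain the shrinkage.

Ask the survey group what was in the traps and vials, and for how long. Until you know, wear gloves and keep the vials capped.

- Recoil, stiffness and resting angle are unusable either way. Longer soaking may soften the legs, but won't restore their original mechanics.
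- Head width and individual leg segment lengths should be fine, as hard cuticle shrinks little. So should species and sex.
- Body mass and trunk length will be biased, so these animals may have been larger than their lengths suggest.

Stop bending the remaining fourteen and store them in 70 to 80% ethanol for morphology. To finish the series, hand collect the missing sizes from the same woodland, or ask for dry traps with damp litter, checked every morning. House animals separately, cool and humid, then kill and test them as you did in May, at the same temperature.

Include three or four that overlap the May sizes, so that a seasonal difference doesn't masquerade as a size effect.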